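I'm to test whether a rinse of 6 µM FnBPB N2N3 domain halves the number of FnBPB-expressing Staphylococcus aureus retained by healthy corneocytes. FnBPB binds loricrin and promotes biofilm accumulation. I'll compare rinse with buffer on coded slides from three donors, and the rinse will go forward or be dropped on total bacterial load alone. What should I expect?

Wishful counting isn't a concern, since the slides are coded. What catches my eye is a blocker cut from a protein that joins bacteria together. Such a fragment might cover the host's sites and then hold bacteria itself. That is possibly why this domain can give clumps and unchanged counts, making its ligands seem unimportant.

But that error requires someone to infer ligand use from the count. I'm only asked how many bacteria remain, and one held by the rinse counts as much as one held by loricrin. If bridging keeps the load high, the rinse really has failed.

I expect little or no reduction. I'll run the two arms as planned, calculate 100 × treated mean / buffer mean for each donor, and judge the rinse against the 50% mark.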